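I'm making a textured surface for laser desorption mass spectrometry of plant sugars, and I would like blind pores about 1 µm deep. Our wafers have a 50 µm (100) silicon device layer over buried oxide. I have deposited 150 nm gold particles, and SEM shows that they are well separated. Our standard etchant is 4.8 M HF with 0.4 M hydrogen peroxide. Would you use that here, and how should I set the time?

Yes, use your standard etchant. Its ratio, [HF]/([HF] + [H2O2]), is 0.92, comfortably above the customary 0.7 for straight pores.

Buried oxide matters when the silicon is only around 12–18 nm thick. Gold then has nowhere to descend and can cut lateral slits unless peroxide is lowered to about 20 mM. Your pores will end some 49 µm above the oxide, so your layer behaves as bulk silicon.

Under full HF precautions, etch a spare piece briefly, cleave it and measure the depth by SEM. Adjust the time to reach 1 µm, then process the batch.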